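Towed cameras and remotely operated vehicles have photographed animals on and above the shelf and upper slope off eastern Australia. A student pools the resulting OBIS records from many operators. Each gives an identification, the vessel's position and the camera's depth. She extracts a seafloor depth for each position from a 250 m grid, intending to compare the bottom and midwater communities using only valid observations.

1. What might deleting observations beneath the gridded seabed cost?

She could lose around half, mostly on the shelf, with few benthic records surviving. Small mismatches may reject real bottom sightings.

2. What should she do instead?

She should exclude depths beyond 500 m located shoreward of that contour, expecting very few. She should count pixel failures separately, retaining them but withholding habitat labels.

3. Will those proportions hold for her cameras?

They may not, because evidence is mixed. She should try both checks on a random subset first.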